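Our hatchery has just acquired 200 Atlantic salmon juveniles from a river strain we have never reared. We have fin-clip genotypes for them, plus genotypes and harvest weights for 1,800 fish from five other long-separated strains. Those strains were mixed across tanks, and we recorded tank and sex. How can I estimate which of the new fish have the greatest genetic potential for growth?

First, adjust the weights for tank and sex without centering each strain, since you want to retain their genetic differences. Next, construct a genomic relationship matrix, G, for all 2,000 fish. Fit the genomic BLUP model y = μ + u + e, giving u covariance Gσ², and rank the juveniles on their estimated u.

Let the intercept be your only fixed term. Adding strain looks natural, but expect it to shave some accuracy off the ranking within an unrecorded strain, perhaps because strain contrasts help reveal allele effects. Fixed principal components often change little, yet can occasionally take a few tenths off the predictive correlation. Their slopes are not shrunk and may transfer poorly to distant fish.

The evidence is mixed and your salmon may behave differently, so test all three specifications. Mask every weight from one strain, predict those fish, and correlate predictions with their adjusted weights. Repeat for each strain. Masking random fish instead would leave their strain in training and disguise the penalty. Review the mean and the worst case, and abandon the default only for a consistent advantage.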